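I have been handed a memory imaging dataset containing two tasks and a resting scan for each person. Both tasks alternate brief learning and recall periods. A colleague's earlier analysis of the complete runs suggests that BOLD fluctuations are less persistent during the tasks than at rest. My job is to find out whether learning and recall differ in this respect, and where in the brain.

Each period holds only a handful of volumes, so I will need to string together equal cuts beginning at each onset. Then I can use detrended fluctuation analysis: subtract the mean, accumulate, remove a quadratic from each window of size s, and take the root-mean-square residual F(s). I will average F(s) over sessions and read H from log F against log s, using small scales where all conditions look straight.

My main decision is the baseline. Reusing my colleague's values is tempting, but stitching tends to push task H up until it nearly meets segmented rest. I could end up claiming that recall resembles resting when my own cutting produced the resemblance.

So rest gets chopped to the same segment length, shuffled and trimmed to the same total. I will contrast phases, tasks and this reference separately in every region, since a brain-wide mean could bury the effect.

The rise is not guaranteed with our timing, so I will measure it. I will also check that scrambling single time points gives about 0.5, and report H only as a comparative, short-scale index.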